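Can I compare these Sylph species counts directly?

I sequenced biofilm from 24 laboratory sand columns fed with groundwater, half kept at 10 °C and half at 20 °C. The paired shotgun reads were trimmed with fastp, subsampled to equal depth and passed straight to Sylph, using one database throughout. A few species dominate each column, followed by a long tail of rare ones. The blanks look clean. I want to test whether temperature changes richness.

Go ahead and compare the counts between temperatures, treating each column as one replicate and reporting the difference with a confidence interval. Rare species would need an extra check if these were host-rich samples cleaned with very-sensitive-local, unpaired Bowtie2. That step can shrink Sylph richness by about two-thirds with little change in composition, which calls for profiling under both default and sensitive filters. Your sand biofilm reads reached Sylph without any host alignment, so that loss cannot have occurred. Just state your depth, database and Sylph settings alongside the result.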